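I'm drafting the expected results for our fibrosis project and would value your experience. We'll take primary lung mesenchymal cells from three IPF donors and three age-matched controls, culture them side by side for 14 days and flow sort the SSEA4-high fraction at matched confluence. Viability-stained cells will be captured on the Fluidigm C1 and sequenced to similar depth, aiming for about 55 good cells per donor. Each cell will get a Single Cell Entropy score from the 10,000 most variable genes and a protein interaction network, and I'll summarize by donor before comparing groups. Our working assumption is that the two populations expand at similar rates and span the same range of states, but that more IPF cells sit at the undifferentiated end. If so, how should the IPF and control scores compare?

The IPF scores should be higher on average. I'd expect overlapping distributions covering much the same range, with more IPF cells at the high end, which lifts each IPF donor's mean.

The score reflects how widely signalling could spread through the interaction network, given a cell's expression profile. Undifferentiated cells keep many pathways available and tend to express highly connected genes, so they score high. Committed cells concentrate on fewer pathways and score lower.

I do wonder about cell cycle, since division switches on many hub genes too. But to create or hide a group difference, that would need substantially different fractions of cycling cells. You expect similar expansion rates, and you're culturing side by side and sorting at matched confluence, so it should mostly add scatter within both groups. I wouldn't change the prediction for it.

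I'd write: "We expect higher donor-level mean entropy in IPF SSEA4-high cells, reflecting enrichment for less differentiated states within a shared range." With three donors per group, show all six values alongside the effect size.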